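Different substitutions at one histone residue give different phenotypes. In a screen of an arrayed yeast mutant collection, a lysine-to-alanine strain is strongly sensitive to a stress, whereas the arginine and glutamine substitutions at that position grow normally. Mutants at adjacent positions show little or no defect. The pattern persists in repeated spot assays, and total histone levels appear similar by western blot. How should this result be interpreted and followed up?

The pattern suggests that neither the positive charge nor modification of the lysine is essential, since glutamine lacks the charge and neither replacement can carry lysine modifications. Both retain a long, polar side chain, so alanine may remove a packing contact or hydrogen bond. However, a secondary mutation or ploidy change in that one library strain could look identical, and I would exclude it first. Repeated spot assays only show that the isolate behaves consistently.

I would proceed in this order:

1. Verify the three strains. Sequence the histone gene and confirm that the other copy is absent or also mutated. A wrong well, or wild-type histone remaining in the arginine and glutamine strains, could create the pattern. Check ploidy by flow cytometry beside a known haploid and diploid.
2. Rebuild the alanine allele as the only copy in a clean haploid. Integrate it, since extra plasmid copies may mask a defect. Spot three independent isolates in tenfold dilutions beside the original and an identically built wild type, without stress and at two or three stress doses. If they are all sensitive, the substitution is very likely responsible. To confirm, backcross and check cosegregation in 15 to 20 tetrads, following both histone loci. Cross only verified haploids, because a diploidized strain still mates but gives many dead spores.
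3. Add wild-type histone on a CEN plasmid. Rescue supports a recessive histone effect, but failure cannot distinguish dominance from an unrelated mutation.
4. If the phenotype holds, vary the side chain in the same parent, remaking arginine and glutamine too. Normal growth with methionine or leucine, but sensitivity with serine or glycine, would support a size requirement. Inspect the nucleosome structure for contacts, remembering that neighbouring side chains can point in quite different directions.
5. Test the mechanism that the position suggests. For a core residue, start with MNase digestion or histone ChIP, since normal total protein does not establish normal incorporation. For a tail or exposed residue, examine partner binding and induction of the relevant stress genes.

If the rebuilt strains grow normally, drop the residue claim, although an effect specific to the library background remains possible. Sequence the original isolate, including a coverage check for aneuploidy, only if the sensitivity is interesting in itself.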